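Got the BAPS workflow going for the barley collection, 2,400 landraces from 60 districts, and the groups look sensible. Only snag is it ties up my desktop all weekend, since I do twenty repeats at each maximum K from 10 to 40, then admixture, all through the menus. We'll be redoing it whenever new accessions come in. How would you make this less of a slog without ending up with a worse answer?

I would cut most of those 620 runs, then automate what remains. The K you enter is an upper bound, and BAPS searches over the number of clusters beneath it, so stepping through every value is largely redundant. Try three widely spaced ceilings, say 40, 100 and 300, with ten repeats each. That is roughly a twentieth of the runs. High ceilings run slower, but start from a finer partition, which in a collection this large can reveal small, weakly differentiated groups.

Test this once against your existing result and a quick clustering of the same data by district. Your best logML should match or beat both, since a partition of districts is also a partition of accessions. If it falls short or is still climbing, try 500 and 800, even if repeats agree. Mixed districts make a weak benchmark, so keep the lowest ceiling that reliably reaches your best score. Add repeats if the top runs disagree.

Even in the menus, you can paste the whole list of ceilings into the K box, repeating each value, and BAPS will keep the best partition. Save the preprocessed data for reuse until the accessions change. For unattended work, use your version's command-line or batch facility, with one script to export genotypes, cluster and collect scores. Repeats are independent, so they can run as separate jobs on a server, each with its own output file.

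Run admixture only once, on the best partition. About 100 iterations, 200 reference individuals per population and 20 iterations per reference individual are reasonable final settings. Use fewer for previews, and check the minimum cluster size, since accessions in smaller clusters are dropped.

For small additions, use trained clustering with your established groups as references, allowing new clusters. Repeat the full analysis annually, or sooner if new regions arrive or many accessions fit poorly. Keep allele coding fixed and match clusters between analyses by shared accessions, because their numbers are arbitrary. I would avoid pooling by district for the final groups, as one district can hold very different landraces.

If you have thousands of SNPs, sNMF is a fast, scriptable alternative that copes well with selfing crops. Compare it with your current groups before switching.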